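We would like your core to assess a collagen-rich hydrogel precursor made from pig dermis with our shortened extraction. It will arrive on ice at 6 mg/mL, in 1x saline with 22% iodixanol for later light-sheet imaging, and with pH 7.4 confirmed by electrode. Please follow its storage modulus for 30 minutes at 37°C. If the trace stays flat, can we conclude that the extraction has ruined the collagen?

Most failures to gel prompt a question about leftover acid, which your electrode reading answers. My concern is that the material will be tested only in a large excess of something chosen for another purpose. Ingredients at that level can disturb delicate molecular contacts even when they interact weakly. Membrane biochemists meet a similar pattern when a solubilising detergent costs a protein one of its bonds to heme, perhaps by separating subunits, and makes the normal protein resemble a mutant.

Your precursor sets mainly by collagen fibril assembly, and iodixanol could suppress that. A flat trace might then lead you to abandon a perfectly good extraction. With purified bovine collagen I, as little as 3% can prevent gelation, although the triple helix survives and the collagen gels after dialysis. For a pig dermis preparation this remains a suspicion.

To settle it, please send precursor without iodixanol. We will run it with and without 22%, at equal protein concentration, pH and salt. If only the plain portion sets, the additive is the likely cause. In that case, prepare imaging samples by setting them first, then soaking in isotonic iodixanol medium with two or three exchanges. We should also test whether a soaked gel keeps its stiffness for the length of your imaging session.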